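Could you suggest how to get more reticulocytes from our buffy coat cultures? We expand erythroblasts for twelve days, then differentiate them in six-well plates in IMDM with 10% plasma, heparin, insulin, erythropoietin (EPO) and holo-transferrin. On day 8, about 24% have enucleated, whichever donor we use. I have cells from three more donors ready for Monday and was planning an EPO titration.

Test the base first. IMDM can restrict differentiation even with 10% plasma. Human plasma-like medium (HPLM) can roughly double day 8 enucleation while giving more cells. It needs only 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum or a cholesterol source.

The evidence is still narrow, so on Monday divide each donor's cells between IMDM and HPLM, using those supplements and the same density in both. Feed on days 3 and 6. On day 8, choose by yield: viable count × enucleated fraction ÷ cells seeded.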